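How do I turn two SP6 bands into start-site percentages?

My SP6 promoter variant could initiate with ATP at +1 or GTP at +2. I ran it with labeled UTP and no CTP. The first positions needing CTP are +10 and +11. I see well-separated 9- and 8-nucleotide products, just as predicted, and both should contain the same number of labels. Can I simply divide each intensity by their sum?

That gives only the maximum possible share for +1. Your starts are one position apart, and so are your stops. If a chain from +2 gets through +10, using stray CTP or a wrong nucleotide, it halts before +11 as a 9-mer. You could see both predicted bands with no +1 initiation at all.

Set up matching reactions labeled with γ-32P GTP or γ-32P ATP, without phosphatase, plus inactive-polymerase controls to catch kinase labeling. The GTP lane matters most, since any 9-mer visible there began at +2. An ATP-labeled 9-mer cannot rule out a mixed band.

Divide the GTP lane's upper signal by its lower signal to obtain r. On your UTP-labeled gel, S is the lower signal per labeled phosphate. Then D = S(1 + r) and U = (upper signal − rSn)/m, with n and m the label counts in 9-mers from +2 and +1. Your +1 fraction is U/(U + D), as long as turnover is comparable and almost nothing gets past +11.

Cleaner nucleotides or a briefer incubation make a useful cross-check, since either may reduce read-through.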